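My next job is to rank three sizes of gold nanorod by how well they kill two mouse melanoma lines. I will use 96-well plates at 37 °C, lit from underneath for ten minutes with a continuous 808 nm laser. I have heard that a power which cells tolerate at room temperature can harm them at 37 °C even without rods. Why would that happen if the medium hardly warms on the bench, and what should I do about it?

The effect is real in some mouse melanoma cultures, but its cause hasn't been pinned down. Starting warmer might let the beam push cells to a damaging temperature. Alternatively, the warming equipment might absorb light or hold heat. A bench rise of about 2 °C cannot distinguish these ideas, and it doesn't show that my warm wells are safe.

Fortunately, I can choose a power without knowing the explanation. What matters for the ranking is that laser-only killing could make all three sizes look effective and hide their differences.

I'll put both lines, free of rods, in the finished 37 °C rig and give separate wells ten minutes at powers spanning 0.5–2.5 W. After 24 hours I'll compare their viability with unexposed wells kept alongside. My steps will be no wider than half a watt, since that much can separate a usable setting from a harmful one.

I'll rank all three sizes at a single power below the first decline in the more vulnerable line, with laser-only wells in each run.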